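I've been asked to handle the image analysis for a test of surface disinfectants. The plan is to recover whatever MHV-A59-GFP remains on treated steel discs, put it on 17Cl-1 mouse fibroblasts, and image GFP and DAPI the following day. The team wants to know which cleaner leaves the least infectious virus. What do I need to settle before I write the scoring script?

My first instinct is to total the green area. But in L929 cells this virus produces some syncytia with no GFP, presumably because the protein is lost as they die. If that happens here, I could credit a cleaner for infection I simply failed to see. Even in L929 there's no figure for how often it happens, and I don't know that it carries over to 17Cl-1.

I can't borrow the 20–24 hour peak either, since that applies to L929 at an MOI of 0.1 and my doses will vary. I'll follow GFP and Annexin V hourly for 48 hours, then pick a time near peak green, ahead of the steep rise in death.

My script will log GFP area, cell number and unusually dense DAPI clusters over 40 μm across. I'll check the outlines myself and compare dark clusters against equally crowded uninfected wells, with an antigen stain if available.

If controls show just as many, I'll retune. If they're scarce, I'll use GFP and nuclei. If they're abundant and follow infection, the cluster count goes in my report.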